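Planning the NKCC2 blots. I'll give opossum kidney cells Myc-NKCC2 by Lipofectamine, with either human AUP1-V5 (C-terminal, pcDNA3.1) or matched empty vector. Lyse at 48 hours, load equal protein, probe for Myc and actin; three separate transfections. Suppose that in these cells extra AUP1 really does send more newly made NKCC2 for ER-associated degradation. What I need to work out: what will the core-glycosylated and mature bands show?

I'll follow an NKCC2 molecule from its synthesis. It enters the ER membrane and becomes core-glycosylated, then either folds and travels through the Golgi to become the mature form, or is ubiquitinated, extracted and destroyed by the proteasome. Extra AUP1 increases the second route, which shrinks the ER pool and leaves less to be exported.

Could the mature band be spared? It would be if it were made before AUP1 arrived, but the plasmids go in together, mostly into the same cells, so nearly all of the 48 hours of production happens with extra AUP1 present. It could also be spared if AUP1 removed only molecules that would never have folded. That is possible, but NKCC2 matures slowly and inefficiently, so I expect degradation to compete with productive folding.

Next I ask whether the targeted protein could pile up instead of disappearing. That would require extraction or the proteasome to be blocked or saturated, whereas here degradation is taken to increase and no inhibitor is present. Ubiquitinated and deglycosylated intermediates should stay faint.

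Finally, some NKCC2 may be left in the pellet at lysis or aggregate on heating, as large membrane transporters do, and actin would not reveal that loss. With identical handling it should affect both conditions similarly, so it is unlikely to reverse the comparison. Warming the samples gently instead of boiling will limit it.

I expect both bands to be weaker with AUP1-V5 than with empty vector: the core-glycosylated band at roughly 120 kDa and the broader mature band at roughly 160 kDa, with actin unchanged and no shift in position. I would quantify each against actin, because the mature-to-core ratio may barely move when both fall.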